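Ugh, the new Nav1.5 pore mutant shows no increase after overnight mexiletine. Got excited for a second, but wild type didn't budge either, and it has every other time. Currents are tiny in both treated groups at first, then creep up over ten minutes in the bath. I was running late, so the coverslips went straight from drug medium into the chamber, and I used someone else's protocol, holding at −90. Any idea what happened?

Most likely mexiletine was still blocking the channels, masking any increase. Wild type failed too, and currents creeping up in the bath look like washout. Holding at −90 makes it worse, because much of Nav1.5 is inactivated there in HEK cells and the drug binds inactivated channels more tightly. This run doesn't tell you whether the mutant can be rescued.

Next time, rinse two or three times and leave the coverslips in drug-free medium at 37 °C for about 30 minutes, treating vehicle controls identically. Hold at −120 mV, pulse no more than once every 5 to 10 seconds, and measure at a fixed time after break-in. Keep the washout interval consistent, since rescued channels turn over within hours.

If you have treated coverslips left, wash one properly and compare −90 with −120 in the same cell. Vehicle cells will gain current too, so look for treated wild type overtaking them. Check availability curves as well, since the mutant may need −140. If untreated cells also creep up, ordinary run-up is contributing.

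Should wild type still show no increase, make fresh mexiletine and return to your usual protocol. Surface biotinylation would then show whether delivery rose regardless of block.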